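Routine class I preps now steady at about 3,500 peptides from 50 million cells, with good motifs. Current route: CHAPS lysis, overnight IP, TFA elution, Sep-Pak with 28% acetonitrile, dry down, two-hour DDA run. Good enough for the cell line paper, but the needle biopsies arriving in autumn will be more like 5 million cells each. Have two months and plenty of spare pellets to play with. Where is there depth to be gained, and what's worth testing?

Your biggest gains are probably in reducing surface losses and improving MS sensitivity. Benchmark 5 million cell aliquots in triplicate, then test in this order:

1. Shrink the IP to 200 to 300 µL lysate and 10 to 20 µL crosslinked beads in low-bind tubes, comparing three hours with overnight.
2. Replace the Sep-Pak with a C18 StageTip, keeping 28% acetonitrile, and compare it with a hydrophilic interaction (HILIC) tip on a split eluate. C18 can lose very polar peptides and carry over detergent, while 28% leaves the most hydrophobic behind. Clean preps may gain little.
3. Dry in the injection vial, redissolve with 0.015% DDM, and inject everything.
4. Try a 60 minute gradient at 100 to 200 nL/min with 100 to 200 ms fills, including singly charged precursors above about m/z 700.
5. Compare DDA with DIA, using your deep runs for piloting and predicted libraries for patients.

Try MS2Rescore on existing data now, since it costs no sample. Reserve the last fortnight for biopsy-sized tissue, which extracts less readily than pellets.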